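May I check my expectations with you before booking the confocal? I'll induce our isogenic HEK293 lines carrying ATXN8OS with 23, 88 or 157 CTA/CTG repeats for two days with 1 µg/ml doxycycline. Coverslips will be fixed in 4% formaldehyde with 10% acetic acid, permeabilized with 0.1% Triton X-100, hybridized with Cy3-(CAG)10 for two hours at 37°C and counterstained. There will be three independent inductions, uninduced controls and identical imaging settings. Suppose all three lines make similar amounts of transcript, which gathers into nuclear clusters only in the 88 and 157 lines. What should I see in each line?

I'd expect bright nuclear Cy3 spots in the induced 88 and 157 lines, and only faint, diffuse signal in the 23 line. Uninduced cells should be near background, perhaps with an occasional spot from leaky expression.

Could the 23 line look empty just because it binds less probe? Each probe covers ten repeats, so the three transcripts can hold at most about 2, 8 and 15 probes, and somewhat fewer given the CTA portion. That makes the short RNA roughly four to eight times dimmer per molecule. This would matter if you were counting single transcripts, but a cluster concentrates many of them in one spot. With similar expression, comparable clusters of the short RNA should still show up as dimmer spots, and on your assumption it forms none anyway. Probe loading will tend to make the 157 foci brighter than the 88 foci, without that implying more RNA.

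So your expectation holds, and you should see nuclear foci with 88 and 157 repeats and none with 23.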